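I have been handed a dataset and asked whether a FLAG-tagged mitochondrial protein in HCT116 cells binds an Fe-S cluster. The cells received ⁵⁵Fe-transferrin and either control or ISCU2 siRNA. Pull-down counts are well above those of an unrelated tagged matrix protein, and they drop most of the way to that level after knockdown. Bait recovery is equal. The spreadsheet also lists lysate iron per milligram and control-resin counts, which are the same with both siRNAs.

Counts on a resin are the sum of iron bound to the bait and stray iron that comes along with it. I can read a change as cluster loss only if the stray part holds still.

It may not hold still when ISCU2 depletion makes cells import extra iron and load their mitochondria. In pull-downs of large complexes, that can hide a loss or even raise the counts, and I would then deplete the ligating subunits instead. Reports are mixed, so each preparation needs its own check of lysate iron and control resin.

I already have that check, and neither measure moved. These cells did not take up extra label, and the resin did not collect more. The ordinary reading applies.

I will divide counts by input protein, subtract the control-resin value and compare the two siRNAs across replicates. Since bait recovery is equal, missing protein does not explain the drop. I will report ISCU2-dependent iron binding, consistent with an Fe-S cluster, and leave the cluster type to spectroscopy.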